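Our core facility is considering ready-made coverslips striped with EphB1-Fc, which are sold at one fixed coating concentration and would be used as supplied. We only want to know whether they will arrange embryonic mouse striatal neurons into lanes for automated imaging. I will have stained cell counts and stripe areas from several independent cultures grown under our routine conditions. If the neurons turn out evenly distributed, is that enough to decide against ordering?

Yes, it is. An even distribution needs more investigation when someone wants to conclude that cells cannot respond to a cue. These very neurons spread evenly on a standard EphB1-Fc coating and accumulate on a higher one, so a claim about their responsiveness would call for comparing doses with matched controls.

Your decision concerns a surface whose concentration is fixed and which you will use as supplied. Whatever the neurons might do on a stronger coating cannot make this coverslip sort them. Nor would it help your imaging to learn that they detect the protein without changing position.

Analyse the counts in the ordinary way. For each culture, divide the fraction of striatal neurons on stripes by the fraction of the surface that the stripes occupy. Count only the stained striatal cells, so that other types don't obscure the answer. Values consistently near 1 mean that no useful lanes form. In that case, record that the product does not pattern these neurons under your conditions, and don't order it.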